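Standard 2i medium (1 µM PD0325901 plus 3 µM CHIR99021) does not reliably keep ERK off, even though it contains a MEK inhibitor. In E14Tg2a-derived mouse embryonic stem cells in serum-free 2i/LIF, phosphorylated ERK (pERK) is undetectable for about 4 hours after feeding, then gradually returns after about 8 hours. With PD0325901 (PD) alone in serum/LIF, it stays undetectable through 24 hours.

The choice of medium can reverse your conclusion. NANOG represses its own gene in 2i, with or without serum, but this repression disappears with PD alone. Testing only in 2i would lead you to dismiss MEK/ERK for a response that MEK inhibition abolishes. Watch for this whenever an overnight or multiday response is called ERK-independent because it survives in 2i.

CHIR99021 (CHIR) raises pERK in a dose-dependent way, even with PD present. The returning ERK activity is the likely reason repression persists in 2i, although CHIR could instead permit repression through an ERK-independent route, such as β-catenin signaling.

To test MEK/ERK dependence, use 1 µM PD alone in serum/LIF, alongside uninhibited serum/LIF. Adapt cells for at least two passages, and compare cultures with and without your stimulus within each medium, because baselines differ. For an FGF-driven response, a workable cross-check is to block FGF signaling without CHIR, using 2 µM SU5402 or deletion of Fgf4 or Fgfr2. These deletions lower pERK without necessarily abolishing it.

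Results differ between labs, and this pattern may not carry over to other cell lines, inhibitors, responses or feeding intervals beyond 24 hours, so check your own cells. Blot pERK and total ERK on one membrane, comparing your 2i, serum/LIF with 1 µM PD, and uninhibited serum/LIF at about 2 and 24 hours after feeding (or your longest feeding interval). If neither inhibitor condition stays suppressed, first try more PD or more frequent feeding, and blot again.

Make PD alone in serum/LIF your default test, and call a response ERK-independent only if it survives while pERK stays suppressed for the whole assay.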